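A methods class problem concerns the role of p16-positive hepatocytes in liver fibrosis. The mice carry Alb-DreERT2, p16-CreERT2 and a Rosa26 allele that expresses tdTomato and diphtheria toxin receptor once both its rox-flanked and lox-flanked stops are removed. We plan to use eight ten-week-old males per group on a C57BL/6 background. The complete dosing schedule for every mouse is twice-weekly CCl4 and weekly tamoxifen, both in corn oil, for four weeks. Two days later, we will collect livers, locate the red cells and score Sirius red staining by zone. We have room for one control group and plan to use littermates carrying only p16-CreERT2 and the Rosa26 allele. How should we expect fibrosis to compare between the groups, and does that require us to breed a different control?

The tempting expectation is less fibrosis in the triple transgenics, because they express diphtheria toxin receptor in p16-positive hepatocytes. But your complete schedule contains no diphtheria toxin, and the receptor alone does not ablate cells. This is a labelling experiment.

What else could separate the groups? Both receive CCl4, oil and tamoxifen, so those exposures are matched. Both carry p16-CreERT2, so any Cre toxicity or disruption of the p16 locus is shared, provided allele dosage matches. Littermates also cover background, age and sex.

The receptor is human HB-EGF, which can retain growth factor activity, and only the triple transgenics should express it. It could conceivably influence repair, but expression confined to a subset of hepatocytes gives little reason to predict a measurable shift in collagen.

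The remaining difference is Alb-DreERT2 itself. If it is a knock-in that disrupts albumin, one intact copy should suffice, and although recombinase activity could stress hepatocytes, nothing stated suggests an effect comparable to repeated CCl4. A Dre-bearing control would address that small possibility, but would not turn labelling into a test of function.

Could the controls turn red anyway? Without Dre, the rox-flanked stop should remain, so they usefully check for leak or Cre acting on rox sites. They cannot establish that every red cell in the experimental livers is a hepatocyte, which you will judge when locating the cells.

I would keep the planned littermates and breed no different control. I am fairly confident that both groups will show similar pericentral fibrosis, possibly with early bridging, and that red hepatocytes will be essentially confined to the triple transgenics. Interpret the result as showing where hepatocytes that expressed p16, and their descendants, lie relative to the scar, since similar fibrosis without ablation says nothing about whether they drive it.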